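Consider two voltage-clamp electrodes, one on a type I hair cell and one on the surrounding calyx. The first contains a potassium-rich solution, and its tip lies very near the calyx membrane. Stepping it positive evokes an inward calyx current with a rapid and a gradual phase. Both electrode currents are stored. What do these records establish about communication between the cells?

Most people would first show that the response follows the command's timing and size. But consider where the presynaptic current flows.

With a cell attached, approximately,

I = V/Rseal + Cm·dV/dt + g(V,t)(V − EK).

Lose the seal and the membrane is bypassed, leaving

I ≈ V/Rpipette.

At 10 MΩ, each 100 mV drives 10 nA. Outward current can then carry pipette K+ onto the calyx, although this ejection is inferred rather than measured. Both circuits predict graded, time-locked responses, so those properties cannot separate them.

The decisive tests follow from the missing terms, examined in the same sweeps without leak subtraction. The Cm term predicts membrane charging transients for ±10 mV steps around −100 mV. The g term predicts nonlinear activation and tails. Require both. Slope alone fails because an activated hair cell can conduct almost as well as an open tip.

Two supporting tests follow. A resistor switches equally in both directions, so artifactual calyx jumps are symmetric. It also lacks gating, so slow kinetics may belong to the calyx. Step the calyx +10 mV; a time constant within about 10% of the evoked one supports the artifact.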